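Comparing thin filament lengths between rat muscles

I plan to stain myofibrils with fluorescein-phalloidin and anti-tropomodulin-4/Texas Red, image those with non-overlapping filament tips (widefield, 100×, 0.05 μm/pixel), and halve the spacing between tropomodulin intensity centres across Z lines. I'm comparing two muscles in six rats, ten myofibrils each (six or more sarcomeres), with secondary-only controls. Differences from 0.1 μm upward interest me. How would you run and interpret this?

Tropomodulin caps pointed ends, so half the spacing across a Z line measures the distance from its centre to the filament tip. Diffraction blurs each stripe to roughly 0.3 µm, which might seem to hide a 0.1 µm difference. However, these stripes lie about 2 µm apart, and their centres can be located to a few tens of nanometres. The target difference changes their spacing by 0.2 µm, or four pixels, well above that error.

The closer neighbour is the stripe across the H zone. If those two merged, the measurement would become half the sarcomere length, and unequal stretch could mimic unequal filaments. Selecting non-overlapping tips largely prevents this, provided two distinct peaks are visible. Nonspecific staining is unlikely to form paired stripes at the phalloidin edges, and the controls check the secondary antibody.

The plan should work as described. Prepare both muscles identically, fit clearly separated peaks in calibrated axial profiles, use phalloidin to identify the pair spanning each Z line, and record sarcomere length. Average by myofibril and then by muscle to obtain six within-rat differences. Equal filaments should give differences near zero despite varying stretch, while a consistent difference of 0.1 µm or more can be read as a real difference in thin filament length.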